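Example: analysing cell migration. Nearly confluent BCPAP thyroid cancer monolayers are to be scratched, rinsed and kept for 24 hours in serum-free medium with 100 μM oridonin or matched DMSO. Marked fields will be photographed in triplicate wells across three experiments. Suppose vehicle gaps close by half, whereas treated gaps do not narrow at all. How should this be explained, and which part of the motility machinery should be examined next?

The obvious reading is that oridonin blocks migration, which would point towards the actin cytoskeleton or focal adhesions. But a scratch also stays open if the cells beside it are dying or have stopped dividing.

Reduced division is unlikely to explain much, because serum withdrawal limits proliferation in both groups. Cell death is another matter. Oridonin is a thiol-reactive compound that kills many cancer lines at roughly a few to a few tens of micromolar over a day or two. Here the cells receive 100 μM for 24 hours, with no serum protein to bind the drug and no serum survival factors. Much of the treated monolayer will probably round up, die or detach, and the gap may even widen. Matched DMSO and replication cannot separate this from a motility defect, since toxicity would recur in every experiment.

Inspect the photographs for rounding and cell loss away from the scratch. Then run a dose series, perhaps 0.5 to 20 μM, in the same serum-free medium for the same time, measuring attached cell numbers and live/dead staining. Repeat the scratch at doses that keep viability above roughly 90% of control, ideally tracking individual cells by time-lapse. Only if living cells move more slowly would actin protrusions and adhesion turnover deserve attention.

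As it stands, the open gap is most likely explained by cytotoxicity, and it implicates no particular part of the motility machinery.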